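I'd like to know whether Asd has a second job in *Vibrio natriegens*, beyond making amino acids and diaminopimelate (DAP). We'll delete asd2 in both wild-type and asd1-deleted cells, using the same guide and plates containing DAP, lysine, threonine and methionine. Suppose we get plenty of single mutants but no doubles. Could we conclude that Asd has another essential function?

A reviewer's first thought would be a bad guide, but your single mutants would dispose of that.

My concern is that you're treating a compound added as a compound delivered. When a target is enclosed, a lack of response may just mean a lack of access. Bacterial DNA survives cleanup of sputum RNA, for instance, probably because unbroken cells shelter it from the removal step.

For you, the enclosure is the cell envelope, and the process needing DAP is wall synthesis, which starts inside. Double mutants could die of ordinary DAP starvation on your supplemented plates, and you'd be crediting Asd with a function for which you have no evidence.

Added DAP doesn't appear to rescue loss of its synthesis in this organism, possibly because it isn't imported, so missing doubles wouldn't support your claim. Provide a tightly regulated asd1 copy, lacking the guide target and homology arms, before deleting asd2. Keep it on during editing, and sequence the mutants that this should allow. Then shut it off across a range of DAP concentrations, with the three amino acids present. Sustained, DAP-dependent growth would argue against another essential job. If nothing grows, leave the question open until you have measured DAP uptake.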